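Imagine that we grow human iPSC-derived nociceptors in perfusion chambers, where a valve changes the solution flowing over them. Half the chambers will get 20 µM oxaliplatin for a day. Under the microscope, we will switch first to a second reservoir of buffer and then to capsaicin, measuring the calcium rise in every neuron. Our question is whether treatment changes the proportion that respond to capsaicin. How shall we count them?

You might draw the line three standard deviations above the mean buffer signal. But with pipetted additions, in one cell line, this treatment makes some neurons respond to buffer alone. We should check for that under perfusion too, since real responses in a control lift the threshold and hide whatever falls below it.

So choose a ceiling beforehand, between untreated buffer noise and clear capsaicin responses. For each chamber, use the usual threshold or the ceiling, whichever is lower. That is a practical rule, although we can't say how many true responders it wins back.

Why would a neuron respond to buffer? It may sense fluid shear, it may be generally hyperexcitable, or it may be firing spontaneously. We know that 3 µM tetrodotoxin abolishes these responses while sparing TRPV1, which gives you a second remedy for this experiment. But sodium-channel block fits all three explanations, so the cause is unresolved.

Each would raise the threshold, however, so your decision is the same. When the traces show real buffer transients, rather than drift or movement, cap the threshold, report buffer responders separately, and compare treatments with and without them.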